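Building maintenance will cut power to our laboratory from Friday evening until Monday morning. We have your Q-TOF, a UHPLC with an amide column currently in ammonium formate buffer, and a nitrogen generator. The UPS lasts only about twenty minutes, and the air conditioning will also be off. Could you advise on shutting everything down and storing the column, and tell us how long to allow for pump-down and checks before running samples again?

Shut everything down on Friday afternoon, as the UPS cannot bridge this. Flush the column with 20 volumes of salt-free 50:50 acetonitrile and water, then store it capped in about 90 to 95% acetonitrile, or as its care sheet specifies. Rinse the buffer lines with water, then 50% methanol.

Back up data and tune files, let the source cool, and vent using your model's procedure. Once the turbopumps stop, switch off the instrument, close the gases, stop the generator and unplug everything. Move samples to powered cold storage.

On Monday, let the room stabilise and any condensation clear, then start the nitrogen before pumping down. Allow 24 to 48 hours to reach operating vacuum, condition the detector if required, calibrate, and run blanks and QCs on the re-equilibrated column. Plan on samples from Wednesday.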